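A pharmacologist would naturally assume that a mutation which flattens the standard calcium entry assay has shut the channel. Yet cells expressing such ORAI channel mutants still produce repeated calcium spikes, whereas cells lacking all three ORAI genes soon stop. An undetectably small influx probably keeps their internal stores supplied.

An imaging scientist may similarly assume that dark lamps emit no radio noise. Yet switched-off lighting can disturb faint deuterium magnetic resonance signals, probably because its power supplies remain live. The proper reference is the circuit cut at its breaker.

The mechanisms differ, but each assumption confuses disabling something with taking it away.

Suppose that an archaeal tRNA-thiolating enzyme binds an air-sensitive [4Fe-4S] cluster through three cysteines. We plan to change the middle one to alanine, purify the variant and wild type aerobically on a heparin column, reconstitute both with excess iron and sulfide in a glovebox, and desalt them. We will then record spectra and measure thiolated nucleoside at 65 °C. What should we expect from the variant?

The plan removes only part of a working structure, then tests it under very supportive conditions. In such conditions, a little remaining capacity can give much of the full response. The two-cysteine site corresponds to the mutant channel, and abundant iron and sulfide may let it fill. The variant could therefore read far above zero, and a true ligand be dismissed. Unlike a breaker, though, further mutations can damage the rest of the system, so folding will need checking.

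Be prepared for nearly normal absorbance and substantial activity. A sulfur insertase with this ligand arrangement keeps about two-thirds of its activity, although many other enzymes are inactivated, and only measurement can place this one. Since one substitution is no dependable negative, add the other singles, the doubles and the triple. Record A410/A280 before reconstitution, with matched air exposure, as well as afterwards. A masked defect should show in the earlier spectra, and activity should decline as more ligands go.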